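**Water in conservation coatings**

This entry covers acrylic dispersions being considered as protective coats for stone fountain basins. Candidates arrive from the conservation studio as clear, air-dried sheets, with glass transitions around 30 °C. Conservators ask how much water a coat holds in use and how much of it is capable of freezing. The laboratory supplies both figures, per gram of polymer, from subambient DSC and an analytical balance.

These sheets arrive dry, whereas a basin coating stays submerged for months. Wetting a sheet in the pan just before cycling can hide its freezable bound water and miss up to half of all it binds.

1. Weigh comparable dry pieces, then leave them in ample deionized water for seven days, because penetration is slow.
2. Reweigh spares daily, since this timing is known for few formulations. Quote the duration if gains continue.
3. Seal and weigh each wet piece in a hermetic pan to fix its total water.
4. Run heat, cool, heat, cool over −60 to 60 °C at 5 °C/min. The first three legs homogenize, and the last separates the peaks.
5. Divide peak heats by a recorded crystallization enthalpy, since conventions differ. Free water freezes near −20 °C, and bound water around −40 to −50 °C.
6. Subtract free water from total for bound water, and both frozen amounts for nonfreezing water, which has no peak. Divide by dry mass.
7. Extend immersion if the colder peak is absent, as uptake may be incomplete.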